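A molecule can be present in full and still escape a probe that cannot get at it. Change one amino acid in a bacterial surface protein, and antibody staining of intact cells may disappear. The protein is still exported and still works. It has probably folded so as to hide the recognition sites.

Or put a few ligands on a nanoparticle, on tethers no longer than its dense coating. Even with binding protein in excess, most particles can stay empty, probably because the ligands are submerged. In either case, repeating the measurement just repeats the shortfall.

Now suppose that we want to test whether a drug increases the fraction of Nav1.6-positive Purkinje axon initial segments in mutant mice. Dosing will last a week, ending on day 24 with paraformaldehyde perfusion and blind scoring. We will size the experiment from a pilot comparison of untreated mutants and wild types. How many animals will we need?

Notice that our effect size rests on a probe reaching its site. For the altered fold or the coating, read crosslinked tissue, which probably masks the channel. If mutants are undercounted more, our pilot exaggerates the gap, and we may spend a whole cohort treating a defect that isn't there.

These gaps can close completely with glyoxal fixation and a better antibody. So restain before you believe even in a partial reduction. Perfuse pilot animals with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, postfix overnight, and find an antibody that labels nearly every wild-type segment. Pick out segments by the Kv1.2-positive pinceau around them, because ankyrin-G fills the granule layer. Calculate animal numbers only from whatever gap survives.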